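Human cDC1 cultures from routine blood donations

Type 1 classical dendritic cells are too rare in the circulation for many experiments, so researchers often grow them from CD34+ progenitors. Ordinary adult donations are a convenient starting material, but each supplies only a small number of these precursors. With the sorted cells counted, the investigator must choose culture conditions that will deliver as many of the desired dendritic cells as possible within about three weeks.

Put the progenitors directly onto a 3:1 blend of irradiated human marrow mesenchymal stromal cells and OP9-hDLL1, using 3,000 feeders per 1,000 progenitors. Maintain them for 14–21 days with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Preliminary expansion is tempting, but non-mobilized cells may not proliferate on cytokines alone. The human stroma appears to supply growth support that parental OP9 provides poorly, allowing approximately hundredfold multiplication, tenfold higher live yield and a larger cDC1-like share. Because published experience is mixed, verify the benefit against OP9/OP9-hDLL1 in a small trial first.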